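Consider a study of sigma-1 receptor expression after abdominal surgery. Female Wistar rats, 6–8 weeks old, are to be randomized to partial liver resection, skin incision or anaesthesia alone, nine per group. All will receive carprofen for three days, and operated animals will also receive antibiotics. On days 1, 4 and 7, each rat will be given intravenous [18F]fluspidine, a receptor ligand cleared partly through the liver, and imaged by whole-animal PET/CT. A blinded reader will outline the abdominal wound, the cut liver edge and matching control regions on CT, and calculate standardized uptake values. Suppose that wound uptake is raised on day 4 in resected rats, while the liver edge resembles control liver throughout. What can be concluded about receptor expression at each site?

The wound result is consistent with increased sigma-1 receptor expression on day 4, although it does not establish it. The liver result leaves expression at the cut edge unresolved and should not be reported as an absence of upregulation.

One might first ask whether the scanner could miss a small patch of uptake. Small-animal PET resolves roughly 1–2 mm, so a thin band of healing tissue is averaged with its surroundings. The wound signal shows that the system can detect a surgical site against the low background of the abdominal wall, where blurring would mostly understate the increase.

The liver edge is a much harder target because of what surrounds it. Normal liver is rich in sigma-1 receptors, and it also takes up and metabolizes fluspidine. PET counts fluorine-18 whether it is in receptor-bound tracer, free tracer or a metabolite on its way into bile. An increase as large as that in the wound could be lost in this bright background, especially with respiratory motion and poorly perfused tissue along the cut. The edge could therefore resemble control liver whether or not its receptor expression had changed, and a sharper scanner would not remove the clearance signal.

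At the wound, randomization, blinding and shared carprofen support a real increase in uptake after surgery. However, healing tissue also has greater blood flow and leakier vessels, which can raise a standardized uptake value without any additional receptors. Even a specific increase could reflect incoming inflammatory cells rather than more receptor per cell.

To resolve both sites, collect wound, liver edge and control tissue on day 4 for validated sigma-1 immunostaining or in vitro autoradiography, neither of which depends on hepatic clearance. A scan after blocking with an unlabelled sigma-1 ligand would show how much of the wound signal is receptor binding.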